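To learn whether yeast's origin recognition complex must split ATP to do its work, biochemists use a mutant that cannot split it. Under stringent conditions, that mutant also binds DNA poorly, so ATP splitting gets too much credit. Normal protein with a slowly split ATP analogue gives a cleaner test.

Microbiologists test whether two RNAs pair by mutating one and making a matching change in the other. If the mutated bases pair at two sites, both contacts break and only one is repaired, so real pairing can fail the test. In both cases, one edit does two kinds of damage.

Exercise.

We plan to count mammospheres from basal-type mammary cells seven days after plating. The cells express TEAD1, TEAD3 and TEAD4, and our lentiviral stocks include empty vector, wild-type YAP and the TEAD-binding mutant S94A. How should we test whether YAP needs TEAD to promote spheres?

Solution. The tempting stock carries an altered binding surface, and a surface with several users can lose them together. Here TEAD binding is the intended casualty, like ATP splitting, and association with serum response factor (SRF) is the extra one. The mutant would make TEAD look essential.

S94A is not TEAD-specific: it abolishes sphere induction, whereas depleting TEAD increases it. As with the yeast complex, keep the protein normal and intervene another way. Compare vector and wild-type YAP, each with control shRNA or shRNA against all three TEADs. Confirm that the TEAD targets CYR61 and ANKRD1 fall. Then divide YAP's gain over vector under knockdown by its gain under control shRNA. A ratio near zero in healthy cells supports a requirement, while one or more argues against it.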